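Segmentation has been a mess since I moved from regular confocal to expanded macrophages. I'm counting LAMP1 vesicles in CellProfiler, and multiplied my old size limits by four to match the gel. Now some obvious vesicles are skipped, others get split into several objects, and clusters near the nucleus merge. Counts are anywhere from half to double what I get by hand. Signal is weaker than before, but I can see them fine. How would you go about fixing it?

I'd reset the sizes from the new images, then segment each vesicle as a filled object. Multiplying by four only works if pixel size is unchanged, and even then small vesicles were previously inflated by blur, so your minimum is probably too high. Organelles may also expand more or less than the gel does. LAMP1 spots become patchy rings after expansion too, which intensity declumping splits into pieces.

Start by measuring about 30 vesicles in pixels, including the extremes, and set the diameter limits a little outside that range. In IdentifyPrimaryObjects, temporarily turn off discarding by size. If the missing vesicles appear, size was the problem. If they don't, it's the threshold.

For the weaker signal, subtract background on a scale larger than your biggest vesicle and apply a Gaussian blur with a sigma of 1 to 2 pixels. Try adaptive Otsu within a cell mask, with a window several vesicles wide and a lower bound just above background. If dim vesicles still drop out, use three classes with the middle assigned to foreground.

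Next, close small gaps in the rings, fill holes before declumping, and use Shape both to distinguish objects and to draw dividing lines. Set smoothing and the minimum distance between maxima manually, since their automatic values follow your minimum diameter. Start the distance at about one typical vesicle radius, raising it for splits and lowering it for merges.

If you're using maximum projections, those may explain the perinuclear merging, because vesicles at different depths overlap. Use single planes for a density estimate, or segment in 3D with the correct z spacing for whole-cell counts.

Tune on five hand-marked cells and test on five others across your conditions, scoring misses, splits and merges separately because they cancel in totals. If an afternoon doesn't get you within roughly 10 to 15%, try Cellpose, retrained on a few corrected crops. Where you can't separate clusters by eye either, report LAMP1-positive volume for that region instead.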